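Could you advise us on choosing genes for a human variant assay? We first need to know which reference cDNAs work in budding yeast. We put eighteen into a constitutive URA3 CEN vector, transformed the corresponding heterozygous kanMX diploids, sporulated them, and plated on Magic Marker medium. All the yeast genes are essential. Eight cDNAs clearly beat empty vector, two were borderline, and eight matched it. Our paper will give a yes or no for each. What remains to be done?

Ten of those answers need tetrad dissection first. Selection plates may hide about a third of genuine complementation, including partial rescue, and even native genes sometimes score negative. That estimate is loose and other groups' findings are mixed, so check it by publishing your plate and tetrad calls side by side.

Keep the eight winners once they prove plasmid-dependent. Dissect every other construct with empty-vector and native controls, even where the native gene plated well. Lay out twenty tetrads on rich, nonselective agar and incubate for about seven days.

Then replicate to G418, uracil dropout, and 5-FOA. You are looking for growth, growth, and no growth, respectively. Repeated spores with that pattern mean yes, however small they are. Three-survivor tetrads count, since some spores miss the plasmid. Add "partial" when colonies consistently trail the native-rescued ones.

A no requires zero rescued spores, roughly fifteen plasmid-bearing wild-type spores, and native rescue in tetrads. It applies only to this expression construct. Withhold judgment if the native control fails or deletion spores survive with empty vector.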